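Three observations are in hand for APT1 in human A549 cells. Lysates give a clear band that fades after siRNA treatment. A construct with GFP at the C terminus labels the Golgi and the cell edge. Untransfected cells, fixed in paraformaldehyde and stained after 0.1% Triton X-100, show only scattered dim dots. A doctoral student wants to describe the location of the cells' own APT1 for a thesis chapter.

Each observation follows from how its sample was made. The GFP image reports a molecule about twice the normal size. That addition appears to determine its location, since untagged and myc-tagged APT1 are mostly mitochondrial. The image therefore cannot define successful staining.

The blot shows that the antibody recognizes endogenous APT1 once SDS and heat have unfolded it. On the coverslip, the protein is crosslinked among its neighbors, and Triton opens membranes while doing little to unfold proteins. A buried epitope would explain the difference, and saponin would probably leave it buried.

It follows that the cells should be fixed to hold the protein in place, then denatured instead of permeabilized:

1. To anchor the protein, fix cells on glass for 20 minutes in 3% paraformaldehyde at 37°C.
2. To quench leftover aldehyde, apply 50 mM ammonium chloride for 10 minutes, with three PBS washes before and after.
3. To expose the epitope, apply 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes, assuming room temperature. Then heat the submerged coverslips for 5 minutes at 95°C. This is the crucial step.
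4. To protect the antibodies, cool and wash at least three times in PBS.
5. To limit background, block overnight in 0.5% BSA in PBS, ideally at 4°C.
6. To detect APT1, apply primary and then secondary antibody for 30 minutes apiece at room temperature, washing three times after each.

The expected result is a mainly mitochondrial signal. However, the mechanism is unproven and laboratories do not all agree, so check it. Stain control and siRNA-treated cells after either retrieval or 5 minutes of Triton, and accept the signal that depletion removes.

Denaturation can also damage specimens, so inspect cell retention, TOM20 and GM130, and confirm enrichment in purified mitochondria. Since soluble protein may escape, weak cytosolic staining leaves a cytosolic pool possible.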